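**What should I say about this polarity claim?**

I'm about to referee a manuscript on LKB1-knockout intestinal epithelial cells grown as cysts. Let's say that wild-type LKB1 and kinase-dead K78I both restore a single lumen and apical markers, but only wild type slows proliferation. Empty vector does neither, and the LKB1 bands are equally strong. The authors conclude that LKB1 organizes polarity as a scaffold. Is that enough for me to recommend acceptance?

The only mutant here is K78I, and that allele is reported to preserve about 10% of LKB1's activity. Its failure on proliferation offers no reassurance, because it can look null in one assay and work in another. The cyst data therefore leave open whether polarity needs catalysis.

Ask for the inactive D194A allele, expressed at the same level and scored for lumens and proliferation separately. Also request LKB1 and phospho-SIK blots of all four lines, next to a series of wild-type lysate diluted into knockout lysate. A K78I signal above empty vector confirms residual activity. A blank lane could just reflect the detection limit, so D194A is needed either way.

If D194A also restores polarity, the authors have support for kinase independence. If it fails while localizing and binding partners normally, the better reading is that K78I's remaining activity is enough.

Recommend revision, and ask that the authors either supply this experiment or limit their claim to polarity being restored by a partly active allele.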